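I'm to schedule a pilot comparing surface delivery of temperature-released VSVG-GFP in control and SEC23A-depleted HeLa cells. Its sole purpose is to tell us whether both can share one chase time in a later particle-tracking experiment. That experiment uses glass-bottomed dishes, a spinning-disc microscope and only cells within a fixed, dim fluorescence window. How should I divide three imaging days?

I'd be judging a handicap under easy conditions, and effects that depend on circumstances can vanish when those circumstances are left out. Mouse pups on entirely clean bedding may barely approach their mother, probably because unfamiliar surroundings make them freeze.

My omission would be heavy cargo load. SEC23A depletion costs about 10% of transport in modest expressers but about 30% in bright ones, probably because SEC23B covers light loads. To describe that phenotype, I'd have to keep the bright cells and report by expression level.

But this misleads only if my conclusion extends to heavily loaded cells, and none will enter the tracking experiment. However slow they are, they can't change its timing.

I'll run one independent transfection per day, with both conditions side by side. I'll gate on the tracking window and compare median surface-to-total ratios at the candidate chase times.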